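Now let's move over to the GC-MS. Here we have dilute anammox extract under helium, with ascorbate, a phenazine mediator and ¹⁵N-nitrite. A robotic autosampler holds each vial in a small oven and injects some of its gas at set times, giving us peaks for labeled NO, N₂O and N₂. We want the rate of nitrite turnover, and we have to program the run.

A big gas space helps this reaction, probably by removing NO, yet shaking has been seen to slow it. So disable the oven's agitator, however natural mixing seems for headspace work. Put 0.3 mL in a 20 mL vial, where diffusion should take only minutes, and sample for two to four hours at 30 °C in darkness. Follow NO + 2 × N₂O + 2 × N₂ over time, including dissolved gas. The evidence against agitation is modest, so you can test both settings with enzyme-free blanks. Turn it on only if it wins.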